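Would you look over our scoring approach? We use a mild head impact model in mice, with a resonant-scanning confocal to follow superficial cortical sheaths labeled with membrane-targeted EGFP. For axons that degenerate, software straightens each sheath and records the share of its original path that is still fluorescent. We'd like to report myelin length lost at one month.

That score would probably count surviving membrane as lost myelin. Once the axon is gone, bright sheath pieces can stay connected by bridges too faint for confocal detection. Acquire all time points with two-photon excitation at 920 nm, setting the threshold on already degenerating sheaths. Include dim bridges, and score only shortened ends and signal-free gaps over about 1.5 µm as loss, relative to baseline length. The evidence is qualitative, so test your scanner against two-photon imaging in a single session, looking for a shortfall in degenerating sheaths that healthy ones lack.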